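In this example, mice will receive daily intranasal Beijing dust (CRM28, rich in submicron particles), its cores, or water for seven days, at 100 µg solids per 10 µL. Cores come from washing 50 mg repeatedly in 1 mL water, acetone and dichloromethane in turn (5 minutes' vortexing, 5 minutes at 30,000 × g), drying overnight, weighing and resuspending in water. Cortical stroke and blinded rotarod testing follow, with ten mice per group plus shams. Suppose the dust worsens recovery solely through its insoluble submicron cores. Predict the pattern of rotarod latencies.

Let's ask whether both suspensions deliver comparable amounts of the active cores. First, we could lose fine particles with the washes. At 30,000 × g, however, a 100 nm mineral particle settles a centimetre through water in roughly a minute. Both solvents are less viscous, and minerals sink even in dichloromethane. We would mainly lose the very finest or lightest material, probably a small share of the submicron mass.

Next, equal solid mass does not mean equal core mass, because washing removes salts and organics. If we remove roughly a third, the core group receives about 1.5 times as much insoluble material. That could deepen its deficit, but probably by little relative to rotarod variability.

Finally, drying could clump the cores and reduce their effective dose. To abolish their effect, most would have to remain in coarse lumps. The original dust is also a dry powder, and washing out cementing salts and drying from a low-surface-tension solvent should limit hard caking. Some clumping is still plausible, so we should sonicate both suspensions alike and compare particle sizes.

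We therefore expect shams to have the longest latencies, water-treated stroke mice to drop and then recover, and both dust and core groups to stay lower and recover more slowly. The two particle groups should be broadly similar, with cores possibly slightly worse because of enrichment. Recording the washing yield will help us interpret any small gap.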